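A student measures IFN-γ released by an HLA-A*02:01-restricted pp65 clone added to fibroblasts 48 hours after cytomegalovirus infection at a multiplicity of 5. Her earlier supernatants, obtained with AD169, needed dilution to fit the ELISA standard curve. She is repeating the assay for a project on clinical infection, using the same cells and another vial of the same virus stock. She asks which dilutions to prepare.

When can earlier readings mislead? They can after a switch to TB40-BAC4, where recognition starting at 48 hours may vanish despite IFN-γ pretreatment and missing US2, US3 and US6. US11 probably suffices without AD169's abundant pp65. Laboratories differ, and continuous co-culture with engineered cells can work, so anyone switching should pilot timing, dose and effectors.

Does that concern apply here? No, she is still using the same AD169 stock, so antigen supply should be unchanged.

What should she prepare? She should use her usual dilutions, with uninfected and peptide-loaded controls.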